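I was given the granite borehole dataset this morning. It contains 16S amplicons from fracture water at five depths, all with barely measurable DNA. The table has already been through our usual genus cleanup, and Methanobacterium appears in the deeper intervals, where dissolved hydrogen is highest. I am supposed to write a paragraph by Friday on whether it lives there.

The hydrogen tempts me, but what has this organism actually passed? Our cleanup uses contaminant lists drawn mostly from bacterial surveys. Methanogens also appear in extraction blanks, and those would survive untouched. I don't know how often that happens, so I need our own field and extraction blanks, sequenced with the same archaea-detecting primers. Then I'll compare exact variants in the unfiltered table. If mine recur in the water and are missing from the blanks, I'll write "probable resident." Comparable representation means "possible contaminant." Without such blanks, I can only write "origin unresolved."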